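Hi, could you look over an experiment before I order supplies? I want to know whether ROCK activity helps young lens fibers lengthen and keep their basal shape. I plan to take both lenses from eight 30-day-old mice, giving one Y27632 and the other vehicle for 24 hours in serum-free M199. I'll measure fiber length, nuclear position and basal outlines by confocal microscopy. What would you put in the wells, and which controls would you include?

Add FGF2 to your order, and put 1 ng/mL in every well, using M199 with 0.1% BSA. Without it, fibers roughly hold their existing height, but they lose their hexagonal bases and develop extra protrusions, even with vehicle alone. This dose supports elongation and keeps the youngest fibers close to normal. Skip the 100 ng/mL in explant recipes, since tips already pack more tightly at 5–25 ng/mL.

Use Y27632 at 50 µM and give the partner lens the same volume of water. Fibers may look abnormal at around 100 µM in this medium.

Allow a few additional lenses for fixing straight after dissection. Stain them with phalloidin alongside your controls and compare matching zones. Fibers anchored at the fulcrum should have smooth hexagonal bases. Expect fewer protrusions on slightly older cultured fibers, because FGF2 suppresses the normal ones too.

Y27632 should shorten young fibers and move their nuclei apically. If spikes remain among the control hexagons, first try fresh FGF2 stock or a higher dose. If the hexagons match the fresh ones, go ahead with the paired comparison.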